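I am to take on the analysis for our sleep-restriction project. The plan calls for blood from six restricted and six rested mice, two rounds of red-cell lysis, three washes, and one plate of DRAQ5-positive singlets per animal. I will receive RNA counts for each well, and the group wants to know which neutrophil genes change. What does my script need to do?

A rushed gene list could credit sleep loss with differences caused by leftover haemoglobin RNA, which may reach a large minority of wells even after this cleanup. I'll average log(counts per million + 1) for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt per well, then plot that score and the globin fraction by mouse and group. Scant globin means ordinary filtering. If many wells carry plenty, I'll keep them and test both with and without the score, since I can't assume adjustment helps. I'll hand over the genes that also hold up in globin-free neutrophils.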